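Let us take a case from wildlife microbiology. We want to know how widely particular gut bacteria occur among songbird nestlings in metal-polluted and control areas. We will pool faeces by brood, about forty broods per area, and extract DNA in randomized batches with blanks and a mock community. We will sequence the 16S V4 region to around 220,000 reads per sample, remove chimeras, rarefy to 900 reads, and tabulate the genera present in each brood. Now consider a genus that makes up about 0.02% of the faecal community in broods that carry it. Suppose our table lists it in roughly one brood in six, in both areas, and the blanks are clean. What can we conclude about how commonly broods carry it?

The main thing to check is how often your table could detect this genus when it is there. At 0.02%, a sample of 220,000 reads contains about 44 reads from it, but a subsample of 900 contains only 0.18 on average. The chance of retaining at least one is 1 − exp(−0.18), or about 16.5%, which is almost exactly one in six. Rarefying is often harmless for comparing abundant taxa, but here the loss is large enough to explain your entire pattern of absences. If every brood carried the genus, you would expect six or seven positives out of forty in each area. If only one brood in six carried it, you would expect about one.

I would also consider whether stray reads from contamination or index misassignment could supply the positives. To produce this detection rate, they would have to average tens of reads per sample at full depth. Clean blanks make that unlikely, provided they were inspected before rarefying.

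You therefore cannot conclude that only one brood in six carries the genus. Given the stated abundance, the likeliest reading is that most or all broods do. With only about thirteen detections, the estimate is imprecise, and prevalence as low as roughly 60% remains compatible. The matching rates are also weak evidence that the areas are alike, because a considerable difference could be hidden in so few detections.

Go back to the unrarefied reads, or rarefy to a common depth near that of your shallowest good sample. At 50,000 reads you would expect ten reads per carrier and would almost never miss one. Score presence with a threshold informed by the blanks and mock community, then compare areas. That will estimate carriage by brood, although pooling cannot tell you how many individual nestlings carry it.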